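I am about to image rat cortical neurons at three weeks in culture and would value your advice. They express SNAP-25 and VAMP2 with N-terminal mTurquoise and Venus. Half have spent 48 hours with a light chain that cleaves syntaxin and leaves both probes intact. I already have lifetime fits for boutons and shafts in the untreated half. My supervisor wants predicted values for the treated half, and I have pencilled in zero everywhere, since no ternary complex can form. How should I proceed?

Keep a near-zero prediction for the shafts, but raise the bouton prediction to somewhere around 12–16% bound. Shaft FRET comes from cis complexes left by fusion, and two days of block nearly eliminates them. In boutons, SNAP-25 and VAMP2 remain close even without intact syntaxin, so you should still see hotspots.

Your existing data will give you a local estimate. Take A1, the fast component's share of the total amplitude, after correcting for incomplete decay. Pair each untreated bouton with neighbouring shaft that has no docked vesicles, and average A1(bouton) − A1(shaft). Write down that value, or slightly more, for the treated boutons. Compare only cells with similar, near-endogenous Venus expression, since A1 climbs with acceptor level.

When hotspots appear, check syntaxin loss by immunostaining and look for empty shafts before suspecting failed cleavage. Run a homotypic pair to rule out crowding. Describe the remainder as persistent pairwise association, which says nothing about readiness to release. Binary trans complexes assembled by the active zone are a plausible but unproven explanation.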